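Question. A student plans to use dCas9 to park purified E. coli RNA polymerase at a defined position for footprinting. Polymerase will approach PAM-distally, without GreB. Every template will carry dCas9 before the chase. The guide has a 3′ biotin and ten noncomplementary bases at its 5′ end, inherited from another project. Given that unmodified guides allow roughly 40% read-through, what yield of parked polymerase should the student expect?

Model answer. Empty targets are the obvious concern, but all the templates start out occupied.

What matters more is that the barrier has a free strand at the place where it will be attacked. Being bound is different from resisting removal, and a paired strand probably lifts off more readily when its end is already loose.

The polymerase here rezips the DNA and displaces the guide starting at the ten inherited bases. Read-through should exceed 40%, by an amount that must be measured. Budgeting on 60% parked would overestimate the yield, and the footprint would be fainter than planned.

Unpaired 5′ extensions weaken dCas9 against polymerase coming from this side, so the student should remove the ten bases. Better still, replace them with a six- or seven-nucleotide inverted repeat that pairs with the displaced DNA strand. This bridges the bubble and cuts read-through to around a tenth. Check it against the unmodified and inherited guides under identical chase conditions before footprinting.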